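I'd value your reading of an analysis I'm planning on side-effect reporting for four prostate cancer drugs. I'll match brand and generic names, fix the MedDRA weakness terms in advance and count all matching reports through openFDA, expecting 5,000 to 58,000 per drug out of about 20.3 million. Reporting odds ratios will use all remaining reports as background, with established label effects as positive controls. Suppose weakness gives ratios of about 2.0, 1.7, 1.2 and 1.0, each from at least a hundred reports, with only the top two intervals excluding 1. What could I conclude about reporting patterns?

I start by following a drug's story into the database. A man takes it, feels weak and tells someone, who may file a report. Weeks later a follow-up may revise that report, and his doctor or a second manufacturer may submit the same episode separately. By the time I count it, does it still represent one case? Revisions are largely handled because openFDA serves the latest version, but separate submissions can survive as duplicates.

How much would that matter? Copying a drug's reports evenly leaves its odds ratio essentially unchanged, so duplication has to favour weakness for that particular drug. To turn a true 1.0 into 1.7 or 2.0, roughly 40 to 50% of its weakness reports would have to be surplus copies, beyond the general duplication rate. With at least a hundred reports each, that is unlikely. A selective excess of about 15 to 20% could close the gap between 2.0 and 1.7, though, and sampling error may already blur it, since a hundred reports gives an interval of roughly 20% either way.

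I also think about the patient the drug enters. He is usually older, often androgen-deprived and perhaps weakened by advanced cancer, whereas the background includes everyone. That could plausibly account for ratios of this size, and positive controls would not exclude it. It limits a causal interpretation, but the reporting pattern would still be real.

I would conclude that weakness is reported disproportionately for the top two drugs, at about 2.0 and 1.7 times the background reporting odds, with no clear signal for the other two. Duplicates are unlikely to overturn that. I would not firmly order the top two without comparing them directly, treat the lower two as free of the effect, or read any of the ratios as incidence or causal risk.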